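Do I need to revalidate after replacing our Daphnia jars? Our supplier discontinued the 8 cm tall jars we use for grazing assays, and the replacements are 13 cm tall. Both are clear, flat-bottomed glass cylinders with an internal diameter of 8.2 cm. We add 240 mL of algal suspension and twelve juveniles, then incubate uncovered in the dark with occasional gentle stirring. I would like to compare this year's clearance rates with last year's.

You can carry on with your usual assay and compare the rates directly.

A change of container matters when it alters the ratio of water depth to internal diameter. Put the same volume in a narrower jar and Daphnia tend to rest more, swim more slowly and remove fewer algae, even with unchanged oxygen and control counts. In that case you would match the old ratio, or run the two shapes together to measure the difference.

Your jars, however, are both 8.2 cm across and both receive 240 mL. The water stands about 4.5 cm deep in either, for a ratio of roughly 0.55. The extra height is just glass above the waterline, and the animals have the same space to swim in as before. There is no shape effect to correct or validate.

Keep your usual animal size, food, temperature and stirring, and include grazer-free jars in each run. Clearance in millilitres per animal per hour remains 240 × ln(Cc/Cg)/(12t), where Cc and Cg are the final control and grazed algal densities and t is in hours.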